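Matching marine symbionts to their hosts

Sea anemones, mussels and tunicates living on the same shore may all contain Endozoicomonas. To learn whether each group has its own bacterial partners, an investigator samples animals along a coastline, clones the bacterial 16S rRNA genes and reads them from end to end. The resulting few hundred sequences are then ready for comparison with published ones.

Sort before building trees. Endozoicomonas can carry divergent 16S copies, or paralogs, which make one organism resemble several when pooled. Find the positions that consistently distinguish copies within sequenced genomes, and use them to type new and published sequences alike. Analyze one type at a time, expecting the dominant one to cover about two sequences in three. Then build parsimony, Bayesian and maximum-likelihood trees. Because these may still disagree on most splits, call a clade host-specific only if all three recover it and its members share a broad host group.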